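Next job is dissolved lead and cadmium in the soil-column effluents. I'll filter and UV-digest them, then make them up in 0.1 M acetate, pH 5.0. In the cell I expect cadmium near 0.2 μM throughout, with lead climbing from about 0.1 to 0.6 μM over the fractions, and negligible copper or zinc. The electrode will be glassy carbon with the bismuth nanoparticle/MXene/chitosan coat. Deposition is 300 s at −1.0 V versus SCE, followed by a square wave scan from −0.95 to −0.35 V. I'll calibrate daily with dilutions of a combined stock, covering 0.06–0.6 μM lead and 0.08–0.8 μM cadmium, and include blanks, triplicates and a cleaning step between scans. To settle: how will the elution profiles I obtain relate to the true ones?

Let's compare standards with samples. Our combined stock pairs 0.2 μM cadmium with 0.15 μM lead, whereas late fractions hold four times that much lead. If lead suppressed cadmium, we would see a false dip in a flat profile, and the calibration would not cancel it.

How crowded does the electrode get? Taking a rough stirred mass-transfer coefficient of 0.003 cm/s, 0.8 μM total metal over 300 s deposits about 0.7 nmol/cm². That is around a monolayer or less on a flat surface, and we spread it over a rough coating of bismuth that takes up both metals. Our top standard also carries more total metal than any sample, so serious saturation would show as curvature. Lead and cadmium form no troublesome intermetallic, and their peaks lie roughly 0.25 V apart.

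We might also worry about soil organics binding metal or fouling the coat, but UV digestion deals with those, and copper is negligible.

So we should recover the true dissolved profiles within ordinary analytical error, once corrected for dilution: cadmium flat near 0.2 μM and lead rising about sixfold. We can proceed as planned, diluting any fraction that exceeds the top lead standard.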